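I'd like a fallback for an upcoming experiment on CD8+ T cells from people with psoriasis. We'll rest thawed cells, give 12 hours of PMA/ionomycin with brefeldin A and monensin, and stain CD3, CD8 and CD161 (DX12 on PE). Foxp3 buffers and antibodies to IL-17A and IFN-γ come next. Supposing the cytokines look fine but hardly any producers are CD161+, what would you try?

I'd start with the fact that your marker is measured only after a prolonged, intense treatment. Cells can lose a signal as a consequence of responding, and then appear never to have had it. In fly larvae, extended cell killing followed by recovery leaves a stress reporter bright in survivors but faint in dying cells, probably because dying depletes it.

Your stimulation has a comparable effect on surface CD161, though the cells need not be dying. You could conclude that the subset contributes little cytokine while its members sit in your negative gate.

Try moving DX12 to after permeabilization. The protein seems to be internalized, and this clone retrieves at least some of the signal in your buffers. Block Fc receptors, add it with both cytokine antibodies for 30 minutes at 4°C, and wash twice in permeabilization buffer.

The evidence is thin, so compare both orders in a few donors, gating with permeabilized fluorescence-minus-one controls. For each order, divide the stimulated CD161+ frequency by the unstimulated frequency. Staining after permeabilization should bring that ratio closer to one.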